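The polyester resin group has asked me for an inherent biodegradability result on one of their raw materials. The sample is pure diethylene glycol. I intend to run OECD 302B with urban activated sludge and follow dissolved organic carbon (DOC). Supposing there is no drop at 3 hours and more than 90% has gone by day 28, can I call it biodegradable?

The word polyester makes me pause. A soluble sulfonated polyester can clear the 3-hour check and lose most of its DOC while much of that carbon leaves solution without being mineralized. But what goes into my flasks is only diethylene glycol, a small molecule that sludge really does oxidize. It passes by oxygen uptake as well as by DOC, so DOC gives the right verdict. I'll run the ordinary test and report the glycol as inherently biodegradable once blank-corrected removal reaches 70%.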